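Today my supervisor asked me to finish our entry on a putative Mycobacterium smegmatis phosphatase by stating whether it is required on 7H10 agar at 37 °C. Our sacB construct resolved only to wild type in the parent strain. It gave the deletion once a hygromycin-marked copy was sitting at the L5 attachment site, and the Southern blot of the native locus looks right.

I can't write "essential" yet. A null might grow perfectly well and still get lost during recombination, competition or sucrose selection. I'll electroporate the deleted strain with equal amounts of a kanamycin-marked L5 vector, either empty or carrying the phosphatase gene, and plate on kanamycin only. Then I'll look for hygromycin-sensitive colonies, including late ones, and check for gene loss by PCR and Southern blot. If the empty vector replaces the resident about as readily as the control, I have a viable knockout. If only the control does, essentiality is well supported.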